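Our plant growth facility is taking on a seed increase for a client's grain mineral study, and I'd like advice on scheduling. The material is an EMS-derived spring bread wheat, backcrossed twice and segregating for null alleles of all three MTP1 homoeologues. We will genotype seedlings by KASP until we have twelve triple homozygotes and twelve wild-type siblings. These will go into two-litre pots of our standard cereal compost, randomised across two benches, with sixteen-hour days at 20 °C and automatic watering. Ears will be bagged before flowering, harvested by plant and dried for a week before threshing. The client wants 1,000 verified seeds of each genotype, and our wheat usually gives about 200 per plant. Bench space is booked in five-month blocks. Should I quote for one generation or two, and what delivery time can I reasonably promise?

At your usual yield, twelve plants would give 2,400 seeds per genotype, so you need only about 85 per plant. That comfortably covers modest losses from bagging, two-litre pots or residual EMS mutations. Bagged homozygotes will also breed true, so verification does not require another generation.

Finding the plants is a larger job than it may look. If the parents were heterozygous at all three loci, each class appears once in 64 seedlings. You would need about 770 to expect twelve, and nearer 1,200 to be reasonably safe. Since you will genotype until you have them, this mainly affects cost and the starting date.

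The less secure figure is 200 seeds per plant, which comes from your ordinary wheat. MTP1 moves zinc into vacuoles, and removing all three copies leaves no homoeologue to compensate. Has this genotype ever set seed in the medium you intend to use? Nothing you describe shows that, and fertile parents with a working copy are no guide. Reasoning only raises the doubt. It took experimental evidence, still limited, to show that normal compost supplies enough zinc to make triple nulls both male- and female-sterile. Even poor sandy soil can give plants of normal height with empty ears, so a repeat generation would probably fail too.

I would therefore quote for one generation in very low zinc culture. Move seedlings of both genotypes, with their roots washed clean, into half sand and half perlite, and keep them on a full nutrient solution with zinc sulphate cut to 0.005 µM. This rescue has had little testing, so check before anthesis that the anthers are about 4 mm long and the pollen stains black with iodine. Offer delivery roughly six months after transplanting, conditional on seed set, and tell the client that this feed will lower grain zinc.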